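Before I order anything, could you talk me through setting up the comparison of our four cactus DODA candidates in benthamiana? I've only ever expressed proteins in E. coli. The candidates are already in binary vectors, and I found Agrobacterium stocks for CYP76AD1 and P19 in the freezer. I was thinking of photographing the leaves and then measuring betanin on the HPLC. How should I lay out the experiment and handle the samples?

I'd compare all four as separate patches on the same leaf, but you'll need a 5-O-glucosyltransferase, usually Mirabilis cDOPA5GT, to make betanin. Without it, expect less pigment, with gomphrenin I the likely main betacyanin, probably because a host enzyme glucosylates betanidin at position 6 instead of 5. Get the glucosyltransferase, a known active DODA such as beet DODA1, and a betanin reference. Transform your candidates into the same Agrobacterium strain, ideally in matching vectors.

Grow cultures for one to two days at 28 °C, resuspend in 10 mM MES at pH 5.6, 10 mM magnesium chloride and 150 µM acetosyringone, and leave for two hours. Mix CYP76AD1, the glucosyltransferase, P19 and one DODA at a final OD600 of 0.2 each. Infiltrate the undersides of expanded leaves on four- to five-week-old plants with a needleless syringe, practising with water first. Include positive and empty vector controls in place of the candidate, rotate positions, and use six plants as your replicates.

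Photograph on days three to five under fixed lighting. Sample on days three and five, since saturation can hide differences. Weigh and freeze leaf discs, grind, extract in ten volumes of cold water with 10 mM ascorbate, and spin, keeping everything dark.

Run on C18 with acidified water and acetonitrile, reading betanin at 535 nm and betaxanthins at 475 nm. If you run without the glucosyltransferase, check retention times against both betanin and gomphrenin I (from Gomphrena globosa flowers), since mass and absorbance won't distinguish them. Peak area per fresh weight is enough for ranking, but check expression before calling any candidate inactive.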